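Have you ever wondered how a well-validated stain can miss most of its targets? Tumour cells in blood are counted with fluorescent antibodies against cytokeratin. Directly labelled antibodies find cells rich in that protein, but miss most that have little. Adding a bright secondary antibody recovers many of them.

The general point is that success with a strong responder says little about weaker ones, which may never clear background. That brings me to your project.

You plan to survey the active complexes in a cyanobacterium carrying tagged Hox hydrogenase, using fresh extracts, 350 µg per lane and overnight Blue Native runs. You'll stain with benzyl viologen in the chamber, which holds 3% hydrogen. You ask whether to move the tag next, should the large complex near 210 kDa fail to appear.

Whichever bands stain readily will reassure you, just as the bright tumour cells do. Meanwhile, a form that responds poorly to dilute hydrogen could remain invisible, and you would blame the tag for breaking an intact complex. The remedies differ, though. The cell counter amplifies the readout, whereas you should strengthen the input, since hydrogen is the substrate and also helps reactivate oxidized enzyme.

So please postpone the cloning. Chamber gas can hide that very band, although it is among the strongest under pure hydrogen. Low partial pressure is probably responsible, but the evidence is qualitative. Run tagged, untagged and deletion strains together. Seal the gel in anoxic buffer with 1 mM benzyl viologen, flush with 100% H2 at the vented station, and photograph without admitting air until nothing new develops. Keep a matched chamber gel for comparison, but base your survey on the pure-hydrogen one.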